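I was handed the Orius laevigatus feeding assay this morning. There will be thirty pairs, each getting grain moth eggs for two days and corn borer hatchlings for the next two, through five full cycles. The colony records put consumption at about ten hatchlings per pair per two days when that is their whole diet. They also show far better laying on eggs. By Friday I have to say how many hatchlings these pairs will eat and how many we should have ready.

I should plan on about three hatchlings eaten per pair per borer period, from r × B with r = 0.3 and B = 10. Thirty pairs over five periods makes 450.

My instinct was to knock a little off 1,500, since surely they are hungry again within a day. But ten is the appetite of a chronically undernourished pair. Mine will arrive full of eggs and can probably live on reserves until eggs return. With borers present half the time, overall intake should be near 0.3 × 0.5, or 15% of a borer-only diet.

Rearing has to cover what goes into the dishes, though. If I offer fifteen, so that a borer-only comparison can get the same number and still have a surplus, I need 2,250 for these pairs, plus the controls' supply.

I can't lean hard on 0.3, which derives from just one predator and food combination. I'll pilot several cycles, counting live hatchlings at each change, logging bug deaths and correcting with predator-free dishes. If weekends stretch the gaps, I should expect more feeding.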